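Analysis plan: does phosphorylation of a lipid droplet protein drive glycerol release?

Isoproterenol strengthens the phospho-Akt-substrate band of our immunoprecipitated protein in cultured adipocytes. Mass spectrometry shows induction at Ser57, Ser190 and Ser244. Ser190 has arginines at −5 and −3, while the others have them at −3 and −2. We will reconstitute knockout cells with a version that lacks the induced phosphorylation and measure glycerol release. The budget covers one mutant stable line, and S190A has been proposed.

The mutant will be chosen by transient expression before the line is made, with the triple substitution as the leading candidate. Akt-substrate antibodies can bind PKA-type sites lacking the −5 arginine, so S190A will probably keep the band. Normal glycerol release in that line could lead us to dismiss phosphorylation while two induced sites remained available.

1. We will review peptide coverage and record any unobserved regions containing serines or threonines with upstream basic residues.
2. All three induced sites will count as possible contributors. Motif fit will not be used to estimate their shares.
3. Wild type and the single, double and triple mutants will be blotted with and without isoproterenol. Each phospho-signal will be divided by total recovered protein. The retained fraction is (mutant stimulated − mutant basal) / (wild-type stimulated − wild-type basal).
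4. We will advance the triple mutant if its induction is at background, and otherwise search the coverage gaps and add substitutions. Expression, droplet localization and basal function must be preserved. Signal loss implicates the set, so claims about detection of an individual site will require restoring it alone.
5. Each site will be confirmed on endogenous protein with a site-specific antibody validated against its mutant. A persistent motif band in S190A will not count as evidence against Ser190 phosphorylation.
6. The kinase will be assigned separately using PKA and Akt inhibitors, with known substrates confirming that each drug worked.

The primary comparison will then be induced glycerol release in knockout cells carrying wild type or the combined mutant at matched expression. A deficit would support a role for these sites as a group.

Evidence for this antibody behaviour is qualitative and narrow, so the pilot blots must test it for our protein before we commit the budget.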